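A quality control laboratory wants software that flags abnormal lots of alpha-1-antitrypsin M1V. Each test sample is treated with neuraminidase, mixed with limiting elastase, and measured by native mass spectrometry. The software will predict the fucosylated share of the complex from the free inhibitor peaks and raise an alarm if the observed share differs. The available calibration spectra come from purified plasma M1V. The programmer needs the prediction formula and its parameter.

Each peak's intensity is its concentration multiplied by a response factor. For a matching pair, let C be complex intensity and U free intensity, with 1 denoting monofucosylated and 0 non-fucosylated protein. Define F = (C1/U1)/(C0/U0). Response factors approximately cancel if fucose affects detection similarly in both states.

Rearranging gives C1/C0 = F × U1/U0. With p = U1/(U1 + U0), the predicted fucosylated share of complex is Fp/(Fp + 1 − p).

Everything therefore depends on F, which belongs to the molecule as assayed. Untreated M1V has F above one, apparently because core fucose repositions sialylated glycan tips. Neuraminidase removes those tips, and F becomes essentially one although the fucose remains. The prediction then reduces to p. Calibrating on untreated plasma protein would overpredict the share and could flag sound lots.

Use F = 1 after verifying it. Assay untreated and fully desialylated aliquots at the same substoichiometric dose in at least three independent experiments, and require the desialylated F and its uncertainty to lie within tolerance around one. Recalibrate for any other protein, variant or digestion.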